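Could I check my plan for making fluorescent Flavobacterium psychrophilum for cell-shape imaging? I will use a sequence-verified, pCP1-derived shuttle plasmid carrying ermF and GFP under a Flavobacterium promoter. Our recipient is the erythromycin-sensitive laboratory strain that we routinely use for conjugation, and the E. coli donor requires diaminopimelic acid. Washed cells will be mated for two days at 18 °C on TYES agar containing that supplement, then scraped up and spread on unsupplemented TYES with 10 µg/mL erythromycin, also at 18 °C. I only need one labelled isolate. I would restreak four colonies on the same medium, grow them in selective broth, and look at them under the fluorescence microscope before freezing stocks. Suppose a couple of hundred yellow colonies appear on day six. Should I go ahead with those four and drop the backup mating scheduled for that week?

Yellow colonies appearing on day six at 18 °C are what I would expect from F. psychrophilum growing under selection. Surviving donor is an unlikely explanation, because the E. coli cannot keep growing without diaminopimelic acid and would not form yellow colonies. A little supplement may travel with the scraped cells, but it will be diluted on the plate, and restreaking removes both that and any lingering donor.

Could the colonies be recipients that never received the plasmid? Spontaneous erythromycin resistance is possible, but a couple of hundred mutants from a sensitive strain would be surprising, whereas that many transconjugants is quite reasonable. Restriction barriers can defeat transfer into some isolates of this species, but yours is the strain you routinely conjugate, and pCP1 replicons and ermF are standard tools for it. Any sensitive cells sheltered in a dense patch should fail on the restreak or in selective broth.

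Resistance alone would not guarantee useful fluorescence. Still, the construct is sequence-verified, the promoter suits the host, and aerobic growth at a cool temperature is favourable for GFP maturation. Most importantly, you will look at the cells before freezing them. That directly tests the property you need and would expose a resistant mutant, a damaged insert or a signal too dim to outline the cell, as well as any gross change in shape. The four colonies might include siblings after a two-day mating, but that is irrelevant when you want only one isolate.

A second mating would offer little protection against what remains. If an occasional colony is dark, you have three others and nearly two hundred more on the plates. If all are dim because expression is weak, repeating the mating with the same plasmid would reproduce the problem. Even an unexpected failure would cost you only the time to set it up again.

I think it very likely that at least one of the four will serve. Go ahead with them as planned and drop the backup mating.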